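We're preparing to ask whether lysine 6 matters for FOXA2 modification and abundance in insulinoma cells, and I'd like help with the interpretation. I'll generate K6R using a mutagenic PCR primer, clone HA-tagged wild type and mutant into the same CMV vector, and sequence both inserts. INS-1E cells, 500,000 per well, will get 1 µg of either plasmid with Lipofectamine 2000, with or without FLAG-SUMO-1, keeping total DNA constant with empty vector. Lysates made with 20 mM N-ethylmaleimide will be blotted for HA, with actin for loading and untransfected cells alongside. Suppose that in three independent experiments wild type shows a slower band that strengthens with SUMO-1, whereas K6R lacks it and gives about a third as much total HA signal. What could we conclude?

A slower band that strengthens with SUMO-1 fits SUMOylated FOXA2, and arginine cannot accept SUMO. Could the lower K6R signal just reflect poorer delivery or less mRNA? The sequenced constructs share a backbone and promoter and differ at one codon, so a consistent threefold difference in uptake, transcription or message stability is unlikely. A protein-level effect is the reasonable reading, although abundance alone does not measure degradation or distinguish SUMO loss from other effects of replacing that lysine.

You could conclude that lysine 6 is required for the detectable SUMO-1 modification, is probably the main attachment site, and is needed for normal FOXA2 abundance in INS-1E cells.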